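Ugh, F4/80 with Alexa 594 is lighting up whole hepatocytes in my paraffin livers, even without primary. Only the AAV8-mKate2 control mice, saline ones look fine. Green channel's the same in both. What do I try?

That's most likely mKate2 itself. AAV8 transduces hepatocytes efficiently, and the protein can stay fluorescent through paraffin processing, with spectra (588/633 nm) very close to Alexa 594. Ordinary autofluorescence would usually raise green too.

1. Confirm by dewaxing and retrieving one AAV and one saline section, then mounting with DAPI alone. Red hepatocytes in only the AAV section rule out the secondary. Check far-red while you're there.
2. Move F4/80 to an Alexa 647 secondary at about 1:500 for all groups. Excite around 640 nm and collect above 660 nm, since broad Cy5 filters can pick up some mKate2. Alexa 488 is second choice because liver is so autofluorescent in green.
3. If far-red isn't clean, use HRP and DAB, which works well for Kupffer cell counts and area. Quench with 3% hydrogen peroxide for 10 minutes and use a polymer reagent matched to your primary, as liver is full of biotin.

In the unlikely event that the antibody-free section is dark, the secondary is binding, so swap to a highly cross-adsorbed one.

Extra blocking won't remove reporter fluorescence, and I wouldn't try thresholding it away, because expression varies between hepatocytes and would bias one group. Once F4/80 has moved, the red channel gives you a free map of transduction.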